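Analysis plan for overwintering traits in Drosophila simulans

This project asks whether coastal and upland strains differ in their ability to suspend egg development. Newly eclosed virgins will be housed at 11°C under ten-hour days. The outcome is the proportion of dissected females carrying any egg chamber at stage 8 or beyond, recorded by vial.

We will estimate each strain's curve at weeks 0, 1, 2, 3, 4, 6 and 9, using four vials of ten per date, and compare minima and subsequent rises. In D. melanogaster under these conditions, roughly half of females have yolk within two weeks, incidence bottoms out near three, and about half have yolk by six to nine despite continued cold. One endpoint could therefore confuse different timing with different depth of arrest. That pattern may not transfer to D. simulans, so we will locate any trough from each strain's own counts.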